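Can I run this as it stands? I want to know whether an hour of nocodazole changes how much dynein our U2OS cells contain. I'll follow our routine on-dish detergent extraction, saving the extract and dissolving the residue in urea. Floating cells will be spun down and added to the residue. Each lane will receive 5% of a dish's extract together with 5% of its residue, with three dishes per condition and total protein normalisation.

The usual fear with nocodazole is losing rounded cells, but you are recovering those.

What catches my eye is the residue, which lumps several structures together. A band from such a mixture misleads when it is assigned to one structure while protein is moving onto another. After nocodazole, residual dynein can climb even as tubulin drops, probably because it collects on the nuclear envelope.

That may well happen in your cells. However, it can alter a band only if the lane favours one compartment, and yours contains the same proportion of both. Whatever the residue gains, the extract loses, and your question concerns their sum.

Go ahead as written. Compare the normalised dynein bands between drug and vehicle across your replicates, and read a reproducible difference as a change in cellular dynein content.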